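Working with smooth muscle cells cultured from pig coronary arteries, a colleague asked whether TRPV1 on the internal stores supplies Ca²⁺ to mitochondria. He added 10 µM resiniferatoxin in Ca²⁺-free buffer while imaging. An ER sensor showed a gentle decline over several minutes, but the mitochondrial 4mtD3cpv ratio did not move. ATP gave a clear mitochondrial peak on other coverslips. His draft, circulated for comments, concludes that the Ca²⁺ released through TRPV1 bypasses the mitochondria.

The gentle ER decline is the clue. Release that slow competes with SERCA and may lift matrix Ca²⁺ only slightly above 0.1 µM, too little for 4mtD3cpv (Kd about 0.6 µM). His ATP control proves only that he can see a large transient.

He should repeat the experiment with mito-R-GECO1 (reported Kd about 0.14 µM), transfected 48 hours ahead. Imaging every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA, he should collect a baseline, several minutes with agonist, and a final response to 1 µM ionomycin. Each cell's background-subtracted change from baseline, (F − F₀)/F₀, should be compared with time-matched vehicle.

His dose and timing are worth keeping. Intracellular TRPV1 may need about 10 µM, and extending exposure to 30 minutes can turn an early rise into a fall.

Any brightening needs a matrix pH control and an antagonist or knockdown check. The sensor advantage rests on one rat cell line, so he should compare both probes in his pig cells. For now, the claim of a bypass is unsupported.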